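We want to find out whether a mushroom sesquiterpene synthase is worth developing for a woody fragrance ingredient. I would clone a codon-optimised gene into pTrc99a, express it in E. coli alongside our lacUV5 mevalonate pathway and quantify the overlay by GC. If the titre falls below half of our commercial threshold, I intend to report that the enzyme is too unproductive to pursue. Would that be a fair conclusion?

Not from that construct alone. With lacUV5 supplying the pathway, Streptomyces epi-isozizaene and pentalenene synthases reach about triple their pTrc99a titre in a T7 package, and a gap that large could reverse your verdict. For a mushroom enzyme this is a risk to check, since chamomile α-isocomene synthase improves very little. Clone your gene into pBbE7a as well, and test both constructs in DH1(DE3) with one shared pathway plasmid and identical culture conditions. Then hold the better of the two titres against your threshold.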